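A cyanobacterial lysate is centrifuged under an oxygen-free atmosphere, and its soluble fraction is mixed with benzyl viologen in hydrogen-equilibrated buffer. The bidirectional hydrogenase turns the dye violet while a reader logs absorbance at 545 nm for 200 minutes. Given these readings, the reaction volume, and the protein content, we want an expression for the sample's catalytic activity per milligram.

Desalt the soluble fraction anoxically and add fresh reduced glutathione to 2.5 mM before collecting the readings. The reason emerges from what a slope measures.

Each H₂ supplies two electrons and reduces two viologen molecules. If s is the blank-corrected absorbance change per minute and a is absorbance per mM of reduced dye, hydrogen is consumed at s/(2a) mM per minute. For V mL containing m mg of protein, activity is sV/(2am) µmol H₂/min/mg.

However, m counts all protein, whereas only working hydrogenase contributes to s. In untreated lysate, the reaction can run slowly and cease in about half an hour despite anaerobic handling. No unit conversion restores that missing activity.

Desalting raises s, probably by removing inhibitors or residual oxygen, but the rate still fades. Glutathione prolongs it, probably through reductive reactivation. With both, expect roughly twice the untreated maximum.

Neither mechanism is proven, and the benefit may differ in your system. Check by assaying one lysate untreated, after desalting, and after both steps, comparing the steepest half hour and minutes 120–150.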